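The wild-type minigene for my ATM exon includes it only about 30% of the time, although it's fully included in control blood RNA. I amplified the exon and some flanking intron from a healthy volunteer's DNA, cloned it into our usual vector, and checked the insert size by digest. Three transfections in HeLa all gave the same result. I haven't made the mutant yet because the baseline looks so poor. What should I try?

The exon most likely needs more of its native context, but sequence the whole insert and its junctions first. A digest won't reveal a PCR error or a volunteer's variant that weakens splicing.

1. If the sequence differs from the reference, correct it or pick another clone.
2. If it matches, extend the flanks to about 300 to 500 bases each. If they are already that long, include the neighbouring ATM exons, since the vector's splice sites may outcompete yours.
3. While recloning, try HEK293 cells and less plasmid, because splicing factors vary between lines and can become limiting.

If inclusion stays low, try another vector or patient RNA. A stable 30% can still reveal complete skipping in the mutant, but is a weak basis for clinical classification.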